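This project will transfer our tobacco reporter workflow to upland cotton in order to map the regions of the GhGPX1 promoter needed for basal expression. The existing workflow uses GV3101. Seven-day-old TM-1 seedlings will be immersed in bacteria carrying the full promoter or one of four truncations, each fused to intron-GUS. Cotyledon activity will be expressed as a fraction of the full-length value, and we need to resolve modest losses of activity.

GV3101 will be replaced, since with the full promoter in cotton it delivers only about a tenth of the activity of LBA4404, leaving little room to measure losses. EHA105 delivers about a quarter. LBA4404, however, provokes the greatest wound-marker induction, which could confound a map of basal expression. We will reserve it for questions where signal is limiting and stress is immaterial. All five constructs will be delivered in EHA105 with 0.01% Tween 20, which, unlike Silwet L-77, adds signal without adding marker induction. Fractions will be calculated after subtracting a promoterless EHA105 control.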